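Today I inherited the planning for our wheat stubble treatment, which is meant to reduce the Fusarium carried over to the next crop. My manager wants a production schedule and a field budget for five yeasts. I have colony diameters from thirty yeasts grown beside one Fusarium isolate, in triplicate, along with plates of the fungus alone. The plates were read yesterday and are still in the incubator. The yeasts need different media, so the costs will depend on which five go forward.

The budget rests on the shortlist, and diameters cannot tell me which yeasts leave the fungus dead. A colony may spread before it lyses, while a tiny one may recover completely. Costing the five best inhibitors could exclude every killer.

So I will first move equal plugs from every plate, controls included, onto fresh agar, cutting at one consistent position clear of the yeast. When the controls have grown well, I will calculate vitality as 100 × treated regrowth/control regrowth, leaving out the plug itself. Zero suggests death, unless yeast has come along and is still suppressing growth.

I also need a repeat with a second Fusarium isolate, since killing may be strain-specific, and with an inactive yeast, since any neighbor can shrink a colony.

Production slots go first to safe, identified yeasts that sharply cut regrowth of one isolate and inhibit the other more than the inactive yeast does. I will also budget for a strong reversible inhibitor, because killers are not proven better in the field. Until then, the costs are provisional.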